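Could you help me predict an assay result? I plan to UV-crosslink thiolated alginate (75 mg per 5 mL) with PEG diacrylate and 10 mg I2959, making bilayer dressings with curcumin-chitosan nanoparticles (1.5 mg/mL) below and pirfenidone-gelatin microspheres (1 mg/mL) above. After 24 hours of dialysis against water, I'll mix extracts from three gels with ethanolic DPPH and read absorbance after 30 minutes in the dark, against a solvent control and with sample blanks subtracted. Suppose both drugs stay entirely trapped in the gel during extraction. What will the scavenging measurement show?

You should expect little or no scavenging. DPPH only reports on what reaches the extract, and curcumin, your main antioxidant, has stayed in the gel. Pirfenidone would contribute little even if released.

The thing that could undo this is material leaching from the matrix, particularly thiolated alginate, because free thiols reduce DPPH and a sample blank would not correct for that reaction. However, a substantial signal would require plenty of polymer to remain both unattached and still carrying reduced thiols. Crosslinking with PEG diacrylate consumes thiols and anchors the chains, and a chain needs only one attachment to stay in the network. Some remaining thiols will also oxidise during the day in water. That dialysis removes most small leachables, including residual I2959, while any traces of chitosan or gelatin are weak scavengers.

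With a properly set gel, the simple expectation holds. Blank-corrected absorbance at about 517 nm will be close to the solvent control, the mixtures will stay purple, and scavenging will be near zero, even though the dressing contains active curcumin.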